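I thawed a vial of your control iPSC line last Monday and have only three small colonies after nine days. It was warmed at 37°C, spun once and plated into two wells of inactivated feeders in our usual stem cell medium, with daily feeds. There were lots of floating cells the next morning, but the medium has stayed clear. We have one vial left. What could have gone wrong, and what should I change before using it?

Most likely the cells died just after thawing, as iPSCs readily do when clumps break up. Hold the last vial for now, because three healthy colonies can rescue the line.

These are the causes I'd consider, in order:

1. The clumps were dispersed without ROCK inhibitor. Use 10 µM Y-27632 for the first 24 hours and resuspend just once or twice with a wide pipette.
2. Thawing stressed the cells. Stop warming while a little ice remains, add 10 ml of medium dropwise, spin at 200 g for three minutes and plate into just one well.
3. The feeders or medium didn't suit them. Match the conditions on the line's data sheet, using fresh bFGF and feeders plated the day before.
4. The vial warmed in transit or sat at minus 80°C. Check its history, since the second probably shares it.

If other iPSCs thrive on those feeders and your colonies keep enlarging, suspect the thaw or storage. Stalled or differentiating colonies point towards culture conditions.

Keep feeding, then around days 12 to 16, cut healthy colonies into pieces and transfer them to one small well of fresh feeders with Y-27632. If they fail, send us the lot number and storage history before thawing again, so we can check the batch and discuss a replacement.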